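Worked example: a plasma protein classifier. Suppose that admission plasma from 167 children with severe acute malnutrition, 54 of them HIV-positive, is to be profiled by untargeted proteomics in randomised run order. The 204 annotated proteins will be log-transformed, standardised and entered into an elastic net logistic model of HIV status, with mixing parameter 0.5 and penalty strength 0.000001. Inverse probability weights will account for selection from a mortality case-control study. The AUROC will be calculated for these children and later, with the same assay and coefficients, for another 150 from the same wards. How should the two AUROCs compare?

The penalty strength of 0.000001 is the important number. On standardised predictors it is almost zero, so although the model is called an elastic net, it will behave much like unpenalised logistic regression, with 204 coefficients fitted to 167 children.

Would that much freedom matter? With more predictors than children, a linear model can generally separate the two groups perfectly, even if the HIV labels are shuffled. Only a meaningful penalty would restrain it, and this one is far too weak. Randomised run order protects against assay drift and the weights address sampling, but neither prevents the model from fitting chance patterns.

The AUROC in the original children should therefore be 1.0 or very nearly so, whatever the biology. In the next 150, the chance patterns will not recur, and the AUROC should be lower, probably substantially. It may remain well above 0.5, because HIV does alter plasma proteins, including immunoglobulins and inflammatory markers, but the first result cannot tell us how much real signal was captured. A fall would be expected even with an identical assay and population.

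The better procedure is to choose the penalty by cross-validation and estimate performance in an outer cross-validation loop, with standardisation repeated inside each training fold. Then fix the coefficients and report the AUROC in the new children, with its confidence interval, as the measure of how well the classifier works.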